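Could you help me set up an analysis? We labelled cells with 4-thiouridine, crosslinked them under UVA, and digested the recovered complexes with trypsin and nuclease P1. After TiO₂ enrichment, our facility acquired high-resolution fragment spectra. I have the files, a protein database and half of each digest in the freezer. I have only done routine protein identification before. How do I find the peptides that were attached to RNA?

Your most important setting is the adduct list. P1's 5′-monophosphate products suggest one phosphate per nucleotide, but a single nucleotide bearing two can outnumber every other adduct. Your software will give no warning if it is missing.

1. Enter +385.9916 Da (4-thio-UMP − H₂S + HPO₃) first, followed by the monophosphate at +306.0253 Da.
2. Try dinucleotides and H₂S-retaining forms in a pilot, keeping only convincing additions. They cannot substitute for the diphosphate.
3. Make the adducts cleavable, accept any residue, allow at least two missed cleavages, and filter at 1% false discovery rate.
4. Switch protein phosphorylation off. A phosphopeptide plus monophosphate mimics the diphosphate exactly, so inspect fragments for unphosphorylated serine, threonine and tyrosine.
5. Treat some frozen digest with lambda phosphatase, which acts poorly on nucleotides, then enrich and measure it. Verify in a separate search that ordinary phosphopeptides drop. Expect the diphosphate to persist, placing its extra phosphate on the nucleotide. If it vanishes, suspect phosphopeptides.

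Its dominance has only been established in one yeast workflow, so check your own adduct frequencies.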